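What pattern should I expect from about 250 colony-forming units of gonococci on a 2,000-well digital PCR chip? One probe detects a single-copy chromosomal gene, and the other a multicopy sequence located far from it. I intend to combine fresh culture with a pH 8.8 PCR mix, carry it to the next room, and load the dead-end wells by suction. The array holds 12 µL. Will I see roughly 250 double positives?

That estimate assumes that each object survives a journey in the detection reagent before being isolated. When an object comes apart on the way, a counting device registers its pieces, so one loss from the intended category can become several gains in another.

In your assay, one ruptured cell can seed several wells with the multicopy sequence. I would expect fewer true cell signals than the input suggests, and surplus singles, especially in that channel. Some long DNA may still carry both targets, so I can't predict the net double-positive count. You could easily mistake a healthy culture for a dying one.

The relevant fact about gonococci is that alkaline solutions, PCR mixes included, can lyse them. A shorter walk would only reduce the time available. Let the lysis happen inside the wells instead. Put your 250 units in 2.5 µL of fresh Graver-Wade medium and load that by itself. Then draw in 8 µL of PCR mix, of which 5 µL is 2x master mix, and seal straight away with oil. With that order, the coincidence-corrected count should be consistent with your input, and singles should be about as frequent as in the culture's supernatant.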